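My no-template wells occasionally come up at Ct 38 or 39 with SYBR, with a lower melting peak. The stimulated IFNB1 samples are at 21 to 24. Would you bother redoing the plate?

No, I'd keep the plate. An occasional signal at Ct 38 or 39 with a lower melting peak is almost certainly primer dimer. It's also at least 14 cycles behind your stimulated samples, roughly a 16,000-fold difference in signal, so it won't affect their values.

Just check that the sample wells have a single peak at the expected temperature, then carry on with the analysis, bearing in mind the following:

- Unstimulated IFNB1 can be close to undetectable. If those wells come up in the mid to late 30s with the low peak, treat them as below the quantification limit. Report expression relative to your reference gene, or give fold induction as a minimum, since a noisy baseline makes fold changes swing wildly.
- IFNB1 has no introns, so genomic DNA gives the same product as cDNA, and water controls won't reveal it. DNase treatment and a no-RT control cover this, and matter most for the baseline.
- If the dimers become a nuisance, try lowering each primer to about 200 nM or raising the annealing temperature by 1 to 2 °C, then confirm that efficiency holds.

I'd only repeat it if the no-template wells showed the true product peak within about five cycles of samples you need to quantify. In that case, use fresh water, master mix and primer dilutions.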